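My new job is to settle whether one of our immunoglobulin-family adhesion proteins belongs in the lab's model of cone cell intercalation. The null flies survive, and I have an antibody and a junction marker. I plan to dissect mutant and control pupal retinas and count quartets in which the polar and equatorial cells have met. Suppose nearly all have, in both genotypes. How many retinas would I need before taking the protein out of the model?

Counts from an entirely mutant retina contain no boundaries between mutant and wild-type cells, so more dissections can't tell me what happens at one. That matters in this tissue. Animals lacking Roughest appear to complete the cone cell exchange, yet removing it from just the pair gaining contact makes a sizeable minority fail. Removing it from both primary pigment cells disrupts most clusters.

So my effort should go into marked clones homozygous for our null. For every cluster I'll write down six genotypes, covering four cone cells and two primary pigment cells. I'll classify by whether the mutant cells are separating, meeting or surrounding, and whether one or both of each pair are hit. I mustn't lump these together, or unaffected classes will dilute a partial defect.

I'll score when wild-type clusters in the same retina are done, comparing each mixed class's failure fraction with that of clusters mutant in all six cells. An excess would mean that uniform loss conceals an effect. The protein stays on our list while I set up the clone crosses.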